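To a structural biologist, a faint diffraction signal from motor proteins on a microtubule naturally suggests that few are bound. But the signal depends on regular positioning too, and mobile motors give little even when plentiful. Spinning down the filaments and measuring the attached protein settles it. In general, a compound readout needs a separate test of the component in question.

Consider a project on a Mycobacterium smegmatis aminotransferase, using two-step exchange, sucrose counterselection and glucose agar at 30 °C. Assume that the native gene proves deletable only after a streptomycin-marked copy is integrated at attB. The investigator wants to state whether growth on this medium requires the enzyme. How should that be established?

Mutant recovery is also compound, so it can fail through any of its components. Viability corresponds to binding, and passage through recombination, sibling competition and sucrose to regular positioning. Relying on recovery would bias the verdict towards essentiality.

Since an unrecoverable mutant may still be viable, the investigator should try to displace the remaining copy. The deleted strain receives equal amounts of empty or gene-bearing attB vector marked with kanamycin resistance, and is plated on glucose agar at 30 °C with kanamycin alone. Streptomycin-sensitive colonies are verified by PCR and Southern blot, and counted per microgram of DNA. Success with only the gene-bearing vector supports a requirement, while failure of both is uninformative. Roughly equal success shows dispensability and delivers the null.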